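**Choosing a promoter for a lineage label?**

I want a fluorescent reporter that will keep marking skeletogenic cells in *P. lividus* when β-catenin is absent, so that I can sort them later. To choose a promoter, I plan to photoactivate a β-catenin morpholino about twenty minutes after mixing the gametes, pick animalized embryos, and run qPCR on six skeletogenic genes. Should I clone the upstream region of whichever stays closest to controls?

**Best answer:** Don't choose from that ranking. Skeletogenic genes in this species depend on β-catenin, yet your timing leaves their transcripts near normal, even with animalization. Blocking before fertilization removes their expression, so your chosen label could go dark just when you need it.

Inject plain morpholino into unfertilized eggs, confirm that *tbr* and *foxA* disappear, and test your candidates there by qPCR and in situ hybridization. Expect them to drop out. Start cloning only if one keeps both its level and its pattern.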